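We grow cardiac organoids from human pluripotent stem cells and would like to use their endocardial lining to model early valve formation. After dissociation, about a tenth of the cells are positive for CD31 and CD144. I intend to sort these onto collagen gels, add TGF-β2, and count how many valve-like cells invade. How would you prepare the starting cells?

CD31 and CD144 also label any vessels in your organoids, so your invasion counts could mix two cell types. Within live CD144+ singlets, collect LEPR+ CLDN5− cells, which are enriched for endocardium including valve, and exclude the vascular CLDN5+ cells. Avoid selecting on NPR3, which marks chamber endocardium and misses valve endothelium. Use antibodies against extracellular epitopes, confirming CLDN5 staining on live vascular cells. Chamber cells will remain, and this sort has been shown with only one line and protocol, so pilot it on your organoids and check both fractions by qPCR.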